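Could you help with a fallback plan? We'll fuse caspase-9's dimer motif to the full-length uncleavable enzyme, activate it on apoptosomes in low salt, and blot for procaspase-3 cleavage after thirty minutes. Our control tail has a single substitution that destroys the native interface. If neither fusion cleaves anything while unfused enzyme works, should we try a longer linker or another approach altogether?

Before rebuilding, ask whether your negative control really lacks the property it is supposed to lack. A small surviving fraction of a strong influence can still be substantial. People told to stop aiming deliberately in a reaching task probably go on aiming slightly, and the leftover gets counted as unconscious learning.

Your substitution could be similarly incomplete. In the natural dimer it spoils both faces, whereas in the tail it spoils one, and the linker keeps offering that face to a sound partner. You could end up discarding a specific inhibitor as a broken fusion.

With this enzyme form and activator, a point-mutant tail can inhibit as completely as the native one, probably because it still binds. Don't expect stronger dimerization or the apoptosome to push it off, since conditions favouring the partner may favour the tail too.

Keep your linker and scramble the motif so that its contact residues no longer line up. Run unfused, native-tail and scrambled-tail enzymes at equal concentrations in the same low-salt apoptosome assay. Full activity with the scramble would support a specific block. Should it inhibit too, use another scramble and a linker-only fusion to separate accidental binding from fusion damage.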